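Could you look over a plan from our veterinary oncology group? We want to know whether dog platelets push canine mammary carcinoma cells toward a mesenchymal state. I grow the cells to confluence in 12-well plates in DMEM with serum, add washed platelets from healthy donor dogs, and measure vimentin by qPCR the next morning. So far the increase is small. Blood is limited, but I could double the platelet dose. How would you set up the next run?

Keep the dose for now and titrate the available calcium. DMEM contains about 1.8 mM, which probably lets washed platelets activate before they reach the cells. Extra platelets would meet the same conditions. Binding most of that calcium with EGTA can strengthen induction, although too much can nearly eliminate it.

1. Keep the washed platelets at room temperature, at 2–4 × 10⁸/mL in PBS with 0.2% disodium citrate and 1% BSA.
2. Give each confluent well about 440 µL of fresh medium, with its usual serum.
3. Assign replicate wells to 0, 1, 1.5, 2, 2.5 and 3.5 mM EGTA. Each concentration needs a buffer control, a platelet treatment and a 20 ng/mL TGF-β treatment.
4. Add EGTA immediately before the platelets. The stock volume is the target concentration times the final volume, divided by the stock concentration. For 2 mM in 480 µL, use 9.6 µL of 100 mM stock.
5. Add platelets to about 2 × 10⁷/mL, or add the control treatment, keeping final volumes equal.
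6. After 18–20 hours, inspect attachment, rinse away the platelets and extract RNA.
7. Choose the concentration with the greatest platelet-induced vimentin expression that leaves attachment, baseline expression and the TGF-β response unchanged.

Expect any benefit near 2 mM, roughly matching the calcium, and expect to risk losing the response above 3 mM. The evidence is thin, the early activation is inferred, and dog platelets may behave differently. Your wells without EGTA will show whether it helps. Repeat the series if you change medium.

Also look at vimentin in untreated cells, since a high starting level can make the fold increase small even under good conditions. If you later study aggregation or cell junctions, remember that both depend on calcium and that EGTA may confound them.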